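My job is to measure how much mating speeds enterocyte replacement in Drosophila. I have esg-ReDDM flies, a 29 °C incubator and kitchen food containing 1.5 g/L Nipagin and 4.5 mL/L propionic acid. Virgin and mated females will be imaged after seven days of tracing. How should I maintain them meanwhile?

Animals modify their food, and these two groups will modify it differently. Matching a medium on the first day doesn't keep it matched, and tissue responds to whatever it has become.

Mated females' larvae will keep turning the surface over. Probably for want of that, virgin food can grow slime even with both preservatives. The microbes stimulate intestinal stem cells, and a cumulative tracer will record all that extra replacement in my controls. The mating effect could look small, absent or backwards.

The routine therefore has to keep virgin vials free of film. I'll watch a trial set daily at 29 °C and my working density. If they turn glossy, I'll double Nipagin to 3 g/L for everyone, match the solvent, and confirm that film stays away without harming survival or laying. Both groups will move every one or two days. I'm deciding now to exclude slimy vials and report exclusions by group.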